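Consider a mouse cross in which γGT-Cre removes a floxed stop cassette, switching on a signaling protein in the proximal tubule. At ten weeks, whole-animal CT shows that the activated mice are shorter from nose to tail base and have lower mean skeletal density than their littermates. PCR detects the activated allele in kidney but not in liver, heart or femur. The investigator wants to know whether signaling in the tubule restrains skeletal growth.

Before assigning these changes to the kidney, test the spine. γGT-Cre can recombine there while a long bone tests negative. Limb bones derive from lateral plate mesoderm, vertebrae from somites, and spinal cord from neural tube, so no one of these tissues represents the others. Removal of the cassette is permanent, and a brief embryonic pulse of Cre could leave the protein switched on in the very structures being scanned. Malformed vertebrae can then shorten the animal without any renal contribution.

Proceed as follows.

1. Run recombination PCR on separate samples of kidney cortex, lumbosacral spine, long bone, intestine and endocrine organs. Where possible, divide vertebrae from cord and add tail vertebrae.
2. Sample several mice, including any that are deformed. Screen for germline recombination in ear or muscle, because a tail signal may be regional.
3. Score tails from birth and inspect every scan for wedged or fused vertebrae. Tabulate frequencies by genotype. Focal defects present at birth suggest a developmental cause.
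4. Segment limbs and spine separately. If the spine has recombined, regard body length and whole-skeleton density as potentially confounded. Changes in unrecombined bones, accompanied by mineral and hormone changes, make a stronger case for a systemic effect.
5. Locate the recombined cells with a Cre reporter in embryos and adults, and check whether they express the transgene.
6. Repeat the cross with an independent or adult-induced proximal tubule driver. A defect that disappears despite a comparable renal disturbance probably has an extrarenal or developmental origin.

The evidence for spinal activity is limited to bulk tissue and one floxed gene, and its role in malformation is inferred. Each cross therefore needs its own test. Recombination may prove harmless, or local and renal effects may coexist. If no spine is available, name the tissues tested and state that axial recombination has not been excluded.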